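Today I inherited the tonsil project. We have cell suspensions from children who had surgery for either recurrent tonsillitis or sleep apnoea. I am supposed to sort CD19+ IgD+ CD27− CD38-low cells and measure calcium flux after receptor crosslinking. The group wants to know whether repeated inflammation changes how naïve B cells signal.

I first need to know whether both groups will give me the same cell type. Repeated infection might leave more CD27-negative memory cells in my gate, shifting the trace without changing any naïve cell. A post-sort purity run would miss that because it uses the same markers.

Blood offers uncertain guidance. Computational CITE-seq gates can admit about three memory cells in ten, depending on disease, yet real sorts appear mostly unmutated. The discrepancy is unresolved and labs report mixed results, so I must check tonsil myself.

I will reserve sorted cells from every child for receptor sequencing, alongside a memory fraction. Then I will count mutations per sequence, since IgM alone cannot exclude memory. A couple of changes will not convince me, but loads resembling the memory fraction will. If those sequences are commoner in one group, I will test whether the signalling difference survives adjustment for them.

CD20, CD21 and CD24 polygons stay in reserve until I see contamination. They discard many cells, rest on computational testing, and leave the disease association intact.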